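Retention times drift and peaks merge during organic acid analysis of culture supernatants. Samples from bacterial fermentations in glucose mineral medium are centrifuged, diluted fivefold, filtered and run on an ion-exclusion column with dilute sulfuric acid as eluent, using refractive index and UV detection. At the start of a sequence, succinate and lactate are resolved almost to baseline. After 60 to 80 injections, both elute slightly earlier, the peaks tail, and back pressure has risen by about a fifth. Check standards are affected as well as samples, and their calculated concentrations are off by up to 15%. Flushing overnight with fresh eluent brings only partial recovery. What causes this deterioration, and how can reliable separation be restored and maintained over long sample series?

The likeliest cause is fouling of the guard and column inlet by the samples. Proteins and other cell material pass through the filter and raise the pressure, while medium cations displace hydrogen ions from the resin, shifting retention and causing tailing. Normal eluent is too weak to remove proteins or divalent metals efficiently, hence the partial recovery. A blocked frit or compressed bed is less likely.

First, remove the guard and inject a standard. If the peaks recover and pressure is normal, you only need a new guard. Otherwise, clean and regenerate the column, checking the manufacturer's limits first.

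For an Aminex HPX-87H type column, reverse it, disconnect the detectors and run at 0.2 mL/min and 65 °C. Use 5% acetonitrile in 5 mM sulfuric acid for four hours, then up to 30% overnight if permitted, watching the pressure. Wash out the solvent, regenerate with 25 mM sulfuric acid for 4 to 16 hours, and re-equilibrate in the normal direction. Avoid methanol. Persistent high pressure suggests a blocked frit, while continued tailing or splitting suggests a void or irreversible fouling, which usually means replacing the column.

For long series, use an inline filter and a hydrogen-form cation guard, initially changing the guard every 40 to 50 injections. Remove protein with rinsed 3 to 10 kDa centrifugal filters, and reduce the load by injecting 5 to 10 µL or diluting further. If drift continues, pretreat samples with hydrogen-form cation exchange cartridges, checking recovery with spiked medium. Keep the autosampler cool and ramp the flow gently, only once the column is warm.

Recalibrate after cleaning, then run a check standard every ten injections. Intervene when concentrations deviate by more than 5% or pressure rises by 10%. Rerun samples measured after the last passing standard, because merged peaks cannot be corrected reliably. Blocks of about 40 samples, separated by regeneration, are a sensible fallback.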